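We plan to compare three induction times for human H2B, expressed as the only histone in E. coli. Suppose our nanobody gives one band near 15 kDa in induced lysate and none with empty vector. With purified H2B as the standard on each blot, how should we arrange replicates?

Calibrating against an isolated subunit can mislead when the sample supplies a partner that helps binding. In animal extracts, a nanobody can give one tidy band yet require the H2A–H2B dimer, probably re-formed on the membrane. That is why such bands call for paired lanes, overlay and ELISA.

But this requires H2A in the lane, and E. coli makes none. Your band reports H2B without its partner, so the standard is appropriate.

Grow three independent cultures and sample each at all three times. Put each culture's series on one blot, load equal cell equivalents, and include twofold H2B dilutions. Read amounts within the linear range, and treat cultures as your replicates.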